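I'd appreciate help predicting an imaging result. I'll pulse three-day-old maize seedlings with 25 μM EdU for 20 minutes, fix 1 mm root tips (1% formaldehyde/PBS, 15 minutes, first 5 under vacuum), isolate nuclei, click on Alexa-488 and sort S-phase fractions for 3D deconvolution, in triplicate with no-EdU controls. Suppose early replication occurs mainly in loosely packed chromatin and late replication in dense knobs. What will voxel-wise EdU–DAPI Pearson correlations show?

Let's sketch what each voxel contains. DAPI reports roughly how much DNA is there, while EdU reports how much was copied during the pulse. In early S, EdU lies in dim to moderate DAPI regions and avoids the brightest ones. In late S, it concentrates in knobs, whose very bright voxels weigh heavily in a Pearson coefficient. DAPI's preference for AT-rich DNA and differences in staining intensity may affect the values, but uniform changes in brightness cancel.

Could fixation create the pattern? EdU is incorporated before fixation, so PBS or vacuum would have to rearrange labelled chromatin enough to mix knobs with their surroundings. Brief vacuum mainly helps the fixative penetrate, and knobs are robust, micron-scale structures. We might alter fine texture, but are very unlikely to reverse a contrast this coarse, especially with all fractions fixed together.

What doesn't cancel is the choice of voxels. Space outside the nucleus and the large nucleolus are dark in both channels, so including them adds positive correlation even when EdU avoids dense chromatin. Optical blur adds some more, and no-EdU controls won't correct either effect. This can easily change the sign of a weak early correlation, although it is much less likely to erase the difference from late S. We should therefore use a three-dimensional nuclear mask that excludes the nucleolus, without selecting only EdU-positive voxels.

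We should expect a low correlation in early S and a clearly higher, positive one in late S. The early value may be near zero or weakly positive, and need not be negative, because loose chromatin still contains DNA. Late nuclei should show bright EdU patches on DAPI-bright knobs, with the coefficient staying below one because not every knob, or every part of one, replicates within the same 20 minutes. Middle S will probably fall between them, though your premise doesn't fix its value.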